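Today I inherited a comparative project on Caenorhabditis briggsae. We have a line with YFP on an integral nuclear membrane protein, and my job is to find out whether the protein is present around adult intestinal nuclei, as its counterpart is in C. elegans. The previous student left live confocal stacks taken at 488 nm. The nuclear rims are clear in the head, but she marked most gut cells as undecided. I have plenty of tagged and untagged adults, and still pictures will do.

In adult C. elegans, gut autofluorescence at 488 and 561 nm nearly vanishes after brief heating, whereas membrane-anchored reporters generally persist. Granules may be hiding my rims, and extra gain would amplify both. I'll add about 1 ml of 95°C water to rinsed worms without levamisole, try a few seconds to a minute, and cool promptly. I can't assume this transfers to C. briggsae, so I'll compare live and fixed siblings at identical settings. Untagged guts should darken, and tagged head rims should keep their brightness and pattern. Any soluble or nuclear interior marker would need live imaging.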